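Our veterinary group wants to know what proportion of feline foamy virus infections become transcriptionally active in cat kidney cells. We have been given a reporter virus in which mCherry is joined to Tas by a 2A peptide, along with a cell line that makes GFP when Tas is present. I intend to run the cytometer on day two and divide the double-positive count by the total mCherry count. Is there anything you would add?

A cell becomes red in your system only by making Tas, which also turns it green. Your ratio will therefore be high however many infections remain silent or defective.

Use a reporter whose mCherry has its own constitutive promoter, infect at low multiplicity, and calculate the same ratio. Provisionally expect about one red cell in ten to be green, which means recording 3,000 red cells for 300 double-positives. That expectation comes from a single human cell system and may not hold in cat cells, so let a pilot set your final count.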